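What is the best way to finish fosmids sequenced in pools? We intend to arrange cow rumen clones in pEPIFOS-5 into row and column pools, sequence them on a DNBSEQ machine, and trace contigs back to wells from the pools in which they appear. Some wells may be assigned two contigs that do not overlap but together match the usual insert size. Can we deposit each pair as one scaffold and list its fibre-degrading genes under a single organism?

Contigs in this design come from breaking pooled fosmids into small fragments, assembling the short reads, and removing the vector that all clones share. The pooling pattern then tells you which well each contig came from. It does not tell you whether two contigs were ever one piece of rumen DNA.

A rumen clone in pEPIFOS-5 can be a single circle containing two separate inserts, with two full backbones dividing them. Both inserts would trace to the same well, and they can total just over 30 kb. Scaffolding by well and size could therefore merge genes from different organisms. For each pair that you want to link, do the following.

1. Return to the well, restreak the clone and prepare its fosmid individually.

2. Obtain long reads, for example on a MinION, and assemble the complete circle without stripping the vector. This is the step that settles the structure. Look for reads extending from one insert across an entire backbone into the other.

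3. Verify the assembly with a restriction enzyme that cuts the inserts but has no vector site. If it cuts the backbone, a double circle and two separate fosmids can yield the same pattern.

4. For an interim answer, use short reads from the restreaked colony, with vector still present, to count the contig ends that meet vector. Include a known single-insert control, which should show two. If all four ends meet vector, regard the contigs as unlinked, bearing in mind that two separate fosmids give this count too. If just one end of each does and all four are well covered, a single interrupted insert is likely. Sequence a PCR product across the gap to confirm it.

5. Where vector separates the inserts, annotate them and assign organisms independently. Use subclones to attribute any fibre-degrading activity.

Deposit a pair as one insert when reads or a sequenced PCR product join it without vector. Submit unresolved pairs as separate contigs with their linkage stated as unknown.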